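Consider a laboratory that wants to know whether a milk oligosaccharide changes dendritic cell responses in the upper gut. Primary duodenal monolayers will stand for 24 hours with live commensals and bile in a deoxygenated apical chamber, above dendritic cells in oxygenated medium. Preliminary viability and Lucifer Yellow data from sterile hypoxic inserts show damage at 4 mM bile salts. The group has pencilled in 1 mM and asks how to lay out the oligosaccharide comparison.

The comparison needs an intact baseline, and sterile inserts cannot identify it. Under apical hypoxia, fasted-state bile alone can kill epithelium, while commensals alone can overgrow and breach it. Together they can leave it healthy. Cutting bile to 1 mM may therefore permit overgrowth, so that cytokines report injury instead of the oligosaccharide's effect.

First titrate the complete system, with dendritic cells and final oxygen conditions. Cross 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with the presence or absence of the intended inoculum. Measure live/dead staining, Lucifer Yellow permeability, basal cytokines and each strain's abundance by viability qPCR.

Compare combined wells with hypoxic wells lacking both bile and bacteria, taking margins from replicate variation. Choose the passing dose nearest 4 mM, even if its bile-only and bacteria-only controls fail. Then compare oligosaccharide with vehicle at that dose, keeping the barrier measurements in both arms.

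Evidence for this mutual protection is narrow and its mechanism is unresolved, so repeat the titration for each donor and consortium.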